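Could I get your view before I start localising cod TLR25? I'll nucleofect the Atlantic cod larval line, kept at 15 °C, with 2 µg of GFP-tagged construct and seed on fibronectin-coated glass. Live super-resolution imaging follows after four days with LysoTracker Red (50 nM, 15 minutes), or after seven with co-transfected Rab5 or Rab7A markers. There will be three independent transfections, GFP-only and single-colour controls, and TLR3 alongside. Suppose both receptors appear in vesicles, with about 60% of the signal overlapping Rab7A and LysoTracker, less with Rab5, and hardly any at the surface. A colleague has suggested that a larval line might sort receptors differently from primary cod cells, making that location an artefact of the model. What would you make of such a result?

From the cell's side, the harshest moment is nucleofection, when its membrane is breached and DNA enters. It then reseals, settles on fibronectin and has four to seven days at its usual temperature to recover. Newly made receptor folds in the endoplasmic reticulum, passes through the Golgi and meets cod sorting machinery throughout. By imaging time, a well-spread cell should be trafficking normally.

Would being larval send that receptor elsewhere? Endosomal sorting relies on adaptors and Rab proteins shared across cell types. To overturn the result, the line would have to lack a factor that takes TLR25 to a different compartment in primary cells. Specialised leukocytes could differ in proportions, but nothing here suggests wholesale rerouting. TLR3 reaching its expected compartment shows that the line can deliver an endosomal TLR correctly, although it cannot vouch for every TLR25 partner.

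The cell also has to handle extra, tagged protein, and might send the surplus for degradation. That would need to supply most of the vesicular signal to change the reading. GFP exposed to an acidic lumen is largely quenched, which makes digested receptor a poor source of that signal, and the same pattern in dim cells would further weaken this explanation. Finally come staining and imaging. Fifteen minutes in 50 nM LysoTracker is a mild exposure, unlikely to reorganise endosomes provided the stage stays near 15 °C. Agreement with Rab7A on another day also argues against an effect of either label.

The result would therefore support a predominantly late endosomal and lysosomal location for tagged TLR25 in these cells, resembling TLR3, with less in early endosomes and little at the surface at steady state. The experiment can proceed as planned. Primary cells would be a useful later extension, but the colleague's suggestion gives no good reason to treat this location as an artefact.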